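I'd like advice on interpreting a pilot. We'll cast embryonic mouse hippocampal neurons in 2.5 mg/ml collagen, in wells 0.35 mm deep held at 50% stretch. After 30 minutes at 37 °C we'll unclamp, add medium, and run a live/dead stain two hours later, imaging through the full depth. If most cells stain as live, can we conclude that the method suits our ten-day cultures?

Many people would worry about missing dead cells deep in the gel, but your full-depth imaging covers that.

My concern is that the material will already be solid when you deform it. Once a matrix is continuous, it can no longer flow past embedded cells and probably loads them directly. An injured cell can also keep its membrane intact for a while, and so pass a viability stain.

Your half-hour incubation completes the collagen network, and unclamping then compresses it. With these neurons at this strain, expect a reassuring stain at two hours, followed by few survivors and little outgrowth at day 3. The evidence is qualitative and the mechanism unproven, but your pilot could easily endorse a method that loses most of the culture.

So no, you couldn't conclude that. Unclamp as fibrils first appear, about five minutes after loading ice-cold collagen at room temperature, and give the 30 minutes at 37 °C afterwards. The same 50% stretch then aligns the gel and spares the neurons. Move your decisive stain to day 3 or later, adding a metabolic assay and an unstretched control, and recast any gel released after setting, however good its early stain.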